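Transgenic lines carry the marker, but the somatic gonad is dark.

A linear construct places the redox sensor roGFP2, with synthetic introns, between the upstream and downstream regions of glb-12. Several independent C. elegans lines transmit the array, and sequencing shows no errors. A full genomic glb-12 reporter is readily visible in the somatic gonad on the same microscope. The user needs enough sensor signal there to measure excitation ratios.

A genomic reporter's pattern can depend on sequences inside the gene. For glb-12, somatic gonad expression requires native introns, which this construct omits. Synthetic introns aid general expression but do not meet that requirement.

Reinject the existing sensor at 50 ng/µL with the marker and three short, purified genomic amplicons, each at 2–6 ng/µL. These should cover the first intron, the second and third together, and the fourth. Use all three, since the responsible intron is unknown. Confirm recovery by comparing gonads in at least ten animals from several new lines with the original lines.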